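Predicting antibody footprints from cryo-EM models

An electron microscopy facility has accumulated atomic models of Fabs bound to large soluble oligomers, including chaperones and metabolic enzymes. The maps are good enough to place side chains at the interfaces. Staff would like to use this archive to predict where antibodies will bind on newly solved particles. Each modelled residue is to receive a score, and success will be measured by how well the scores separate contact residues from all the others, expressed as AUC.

A footprint arises when a Fab settles on the outside of a folded particle. Whether the coordinates come from microscopy or diffraction, the contacts therefore have a surface-like composition, while the remaining residues include the hydrophobic interior. This difference is much larger than that between a footprint and the surrounding surface.

It may seem tidier to compare footprints only with exposed residues and handle burial separately. Under all-residue scoring, that costs accuracy, and stricter accessibility cutoffs cost more. An exposure term does not fully repair the loss, probably because neighbourhood composition describes a region in ways that geometry misses.

1. Divide the antigens into folds by homology, and confine all fitting to the training folds.
2. Mark residues within 4 Å of a Fab as epitope. **Use all remaining antigen residues as background, including the buried ones.** Do not filter or match them by accessibility.
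3. With redundant sequences down-weighted and pseudocounts added, compute L(a) = log[p_epitope(a)/p_background(a)] for each amino acid.
4. Remove the Fabs and build the complete biological assembly for all geometric calculations.
5. Around each residue, add up L × (1 − 0.8d/k) for Cα distances d within k. Try radii from 4 to 28 Å, with about 22 Å as a starting guess. Smoothing along the sequence is unnecessary.
6. Define exposure as minus the neighbour count in the half-sphere facing the side chain. Tune α in (1 − α) × sum + α × exposure, expecting a gain of only around 0.01 AUC.
7. When testing a complex, omit that antigen's other known epitopes from the negatives.
8. Compare the sum, exposure and their blend on identical folds. Calculate AUC per antigen, average within families, and pair the comparisons by family. Accept a filtered table only if it wins here.

Finally, examine confident false positives for unmodelled subunits, glycans or membrane. Remember that a high AUC partly measures surface recognition, so the table is not a pure measure of antibody preference.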